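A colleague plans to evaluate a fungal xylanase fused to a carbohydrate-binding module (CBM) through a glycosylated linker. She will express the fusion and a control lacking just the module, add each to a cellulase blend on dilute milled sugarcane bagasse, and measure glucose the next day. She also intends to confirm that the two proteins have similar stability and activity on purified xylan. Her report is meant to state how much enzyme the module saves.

Deleting just the module is the control most people would choose, but it can flatter the fusion. On milled rice straw at low solids and conversion, a leftover glycosylated linker can raise a xylanase's required dose about fourfold over the bare catalytic domain's. Findings vary among laboratories, and on bagasse she should treat this as a possibility to test. Her stability and purified xylan checks would miss it.

I would amend the plan as follows.

1. Express the bare domain too, in the same host as the other two proteins. This is the change that matters most.
2. Measure all three melting temperatures and hydrolyze well below the lowest. If the bare domain melts lower, the cut may have left its last helix incomplete. Try ending it a few residues past that helix, and retain the addition only if stability returns.
3. Titrate each protein into the fixed blend on bagasse, in replicate, from 0 to about 60 nmol per gram of glucan.
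4. Interpolate the dose D giving equal glucose release at 24 hours. Repeat for several targets and estimate uncertainty, because a small gap in yield can become a large ratio of doses.
5. Calculate D(bare)/D(fusion), the net benefit of module and linker together, and D(domain plus linker)/D(bare), the apparent effect of the leftover linker. Their product is the figure her original plan would give. Neither control necessarily isolates the module itself.

Where the penalty occurs, the likeliest explanation is that the linker sticks nonspecifically to biomass and keeps the enzyme from xylan. I would drop my objection to her control if the two truncations needed the same doses, within error, across the targets. Either would then serve, whereas a clear gap would call for reporting both. I recommend approving the plan with the third construct added and a small bagasse comparison run first.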